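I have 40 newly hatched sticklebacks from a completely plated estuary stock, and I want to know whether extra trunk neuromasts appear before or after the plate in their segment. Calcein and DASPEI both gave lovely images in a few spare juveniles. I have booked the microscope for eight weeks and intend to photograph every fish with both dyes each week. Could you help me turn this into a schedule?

Giving every fish both dyes weekly is the natural design, but repeated DASPEI is reported to label neuromasts unreliably. Missed neuromasts would seem to arrive late, and fading could mimic the normal disappearance of each plate's original neuromast. Good first images cannot exclude this, so allow one DASPEI exposure per fish.

House eight fish individually from one week after hatching. Follow their plates weekly with calcein alone (0.2%, 10 minutes), washing twice and imaging under light anaesthesia.

From the other 32, take four new fish weekly, adjusting dates to span hatching to full plating. Give calcein, then 0.025% DASPEI for 15 minutes one or two days later. Rinse, image and retire them.

Order these fish by plate count. Tabulate each segment's plate status against whether its neuromasts are absent, midline only or off the midline. This gives a sequence inferred across fish.

The warning is unquantified and other labs' results are mixed. Check it by comparing repeatedly stained spares with stage-matched siblings stained for the first time, throughout all eight weeks.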